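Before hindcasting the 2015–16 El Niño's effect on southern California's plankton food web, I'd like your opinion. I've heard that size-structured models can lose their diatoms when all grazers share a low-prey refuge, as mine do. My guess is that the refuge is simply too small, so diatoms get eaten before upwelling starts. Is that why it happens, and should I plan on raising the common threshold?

The shortage does occur in a California Current model, but your mechanism remains a guess, and diatoms stay scarcest there even with a common threshold of 1 mmol C/m³. They dominate its coast with T = 0.012·V^0.27 mmol C/m³, V being grazer volume in µm³, though large zooplankton dwindle.

Check your own group biomasses, since chlorophyll can mislead. Only if diatoms are low, rerun with that threshold, replacing the saturation and refuge factors with X/(X + k)·(1 − exp(−ΛX)). Use X = max(preference-weighted prey − T, 0), your half-saturation constant k and Λ = 1 m³/mmol C. Skip raising the common threshold.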